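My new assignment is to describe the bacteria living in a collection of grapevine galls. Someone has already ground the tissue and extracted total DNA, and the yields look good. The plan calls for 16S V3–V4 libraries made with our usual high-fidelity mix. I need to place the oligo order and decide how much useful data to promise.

I should order a reverse primer whose final base matches bacteria but mismatches grape chloroplast, with a phosphorothioate bond between its last two bases. Standard primers would mostly give me chloroplast. The mismatch can nearly eliminate that without blockers, but our proofreading mix would probably remove it if unprotected. Non-proofreading Taq is my alternative.

Labs report mixed outcomes, including unexplained success without protection, so I will sequence a few extracts with both standard and modified primers. Only if chloroplast almost disappears will I provisionally expect 30–90% bacterial reads, with mitochondria supplying most of the rest.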